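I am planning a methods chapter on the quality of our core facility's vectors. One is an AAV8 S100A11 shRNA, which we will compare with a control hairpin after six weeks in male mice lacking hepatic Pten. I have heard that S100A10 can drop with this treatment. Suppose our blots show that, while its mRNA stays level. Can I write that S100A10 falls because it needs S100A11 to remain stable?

No, that goes further than your data would. You can say outright that S100A11 shRNA partly depletes S100A10 protein in these livers within a month and leaves its transcript unchanged. You can add that the loss most likely occurs after transcription. However, a hairpin acting on an unintended target could give the same pattern as a gradual reaction to S100A11 loss. A three-day hepatocyte culture won't separate them, since the protein stays intact there.

Blot both proteins in seven or eight livers per group, then repeat with an independent S100A11 hairpin. Equal knockdown with normal S100A10 would point to an off-target effect, and your facility should switch vectors. A repeated drop would favor a response to S100A11 loss, without showing that stability is involved.

Tell users that silencing S100A10 lessens diet-induced fibrosis and increases tumor number in fatty liver. Labs report opposite effects on steatosis, so a persistent drop calls for their own S100A10-only knockdown group, plus one with S100A10 restored. For your supposed result, write: "The vector lowered S100A10 protein, probably at a post-transcriptional step."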